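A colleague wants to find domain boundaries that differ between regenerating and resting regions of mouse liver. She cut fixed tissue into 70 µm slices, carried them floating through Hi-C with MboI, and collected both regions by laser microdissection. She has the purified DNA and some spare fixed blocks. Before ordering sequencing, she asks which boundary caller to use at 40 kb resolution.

The choice of caller can wait, because these slices were probably too thick to digest. MboI works poorly in fixed liver sections thicker than about 10 µm, even with both faces exposed. Uncut chromatin supplies no ends for ligation, so apparent boundary differences could reflect sparse contacts or uneven enzyme access. Software cannot recover junctions that never formed.

She should recut at 8–10 µm. Liver fixed in 1% paraformaldehyde for 4 h at 17°C holds together at that thickness, even through the hour in 1.2% SDS at 65°C that prepares it for digestion. If her spare blocks spent days in strong fixative, she needs new ones.

The cutoff rests on limited evidence, so she should compare thin and thick sections on a gel, sampling before digestion, after MboI and after ligation. She needs to see a shorter smear that returns to a sharp, high band. Her existing DNA cannot settle this by size, since uncut and religated DNA both run high.

For 40 kb maps, she should then collect about 3,000 nuclear profiles per region.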